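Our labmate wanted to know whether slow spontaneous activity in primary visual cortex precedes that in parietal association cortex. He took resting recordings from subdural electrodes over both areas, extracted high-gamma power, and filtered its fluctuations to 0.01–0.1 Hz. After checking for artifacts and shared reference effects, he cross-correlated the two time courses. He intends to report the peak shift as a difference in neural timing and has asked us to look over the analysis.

BOLD signals pass through vascular responses whose timing varies regionally by seconds. Their lags thus most likely reflect local responses more than travel, appearing with synchronous triggers and surviving global regression. Evidence for that is mixed, so BOLD users should check it with synchronous stimulation.

These recordings, however, come from electrodes. No vascular response lies between the activity and its measurement, so no hemodynamic correction is needed. He should proceed, taking the shift that maximizes correlation, testing the peak against an autocorrelation-adjusted null, and reporting neural timing if it repeats across runs.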